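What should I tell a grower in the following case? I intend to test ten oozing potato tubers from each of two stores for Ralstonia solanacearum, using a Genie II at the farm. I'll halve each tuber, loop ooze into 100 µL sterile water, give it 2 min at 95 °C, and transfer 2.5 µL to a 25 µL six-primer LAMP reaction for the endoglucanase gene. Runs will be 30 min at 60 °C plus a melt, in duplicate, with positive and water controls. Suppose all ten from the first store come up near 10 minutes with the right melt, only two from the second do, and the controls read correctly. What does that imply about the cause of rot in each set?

I start from what the Genie detects, which is fluorescence from amplified DNA. A signal near ten minutes with the right melt indicates the Ralstonia endoglucanase target. Without that target, I would expect flat traces or late products with a different melt, however rotten the tuber was.

Could two minutes of heating release too little DNA? Brown rot ooze is largely bacteria, and even one microlitre at a conservative, rough 100 million cells per millilitre would put about 2,500 cells into each reaction. These Gram-negative cells release DNA readily at 95 °C, and a few percent of that input would probably suffice. The same treatment also gave ten prompt positives in the first store, so poor lysis is an unlikely explanation for eight negatives.

I also wonder whether rotten tissue could inhibit amplification, which a clean positive control would miss. However, a loopful is diluted roughly a hundredfold or more by the time it is in the reaction, and LAMP tolerates crude material well, so eight complete failures seem unlikely. Conversely, carryover on the knife could produce positives without affecting the water control. Fresh blades and loops prevent that, and trace carryover would tend to give later, more scattered signals than those in the first store.

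I would tell the grower that the first set is strongly consistent with brown rot caused by Ralstonia solanacearum, although secondary organisms may contribute. In the second set, Ralstonia is detected in two tubers, but the other eight are most likely rotting from something else, such as Pectobacterium or Dickeya soft rot, or ring rot, which this assay cannot identify. Neither store is clear, and these selected tubers do not measure prevalence. I would hold both lots, contact the plant health authority for confirmation, and submit the negative tubers for broader diagnosis.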